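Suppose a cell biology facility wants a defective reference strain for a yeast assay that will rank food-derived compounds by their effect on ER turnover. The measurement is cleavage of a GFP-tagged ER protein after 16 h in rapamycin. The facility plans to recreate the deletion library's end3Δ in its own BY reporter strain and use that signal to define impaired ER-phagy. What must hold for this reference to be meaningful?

Establish first that freshly made knockouts survive the incubation. The need follows from how the signal forms. A living cell delivers tagged ER to its vacuole, where proteases release GFP. The blot pools all cells, so free GFP depends both on the rate of delivery and on how long cells remain alive to perform it. A low signal therefore indicates impaired ER-phagy only when survival is adequate.

Fresh end3Δ fails that condition, becoming too damaged for analysis by 16 h. The library strain looks much better, although the evidence amounts to pictures and growth comparisons with one such strain.

Check the library deletion by PCR, and discard the strain if the gene remains. Grow it at high temperature with the parent and two fresh knockouts. If it is resistant and both remakes are sensitive, plan from the remakes. Count dead cells after 3 and 16 h in 200 ng/mL rapamycin.

If the remakes die, testing End3 requires a shorter exposure and an earlier event. Pretreat an End3/Pan1 double degron strain with 250 μM IAA for 90 min, add rapamycin, and score Atg40-Atg11 colocalization at 3 h. Include vehicle, pre-rapamycin and IAA-treated wild-type controls. Colocalization should rise in the controls, and treated cells must stay alive. Depletion prevents the rise, but this early measure cannot calibrate degradation. For that, osh2Δ osh3Δ or myo5Δ gives reduced cleavage and remains assayable overnight.

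Why would two strains with the same deletion differ? Most likely the library strain picked up a suppressor during passaging, since faster-growing variants take over a sick culture. That remains unproven, and a mislabeled strain would also fit. Background is not the explanation, because remakes are sick in the library's own parent.

Unless its fresh end3Δ survives the full 16 h, the facility should use one of the milder mutants as its reference.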